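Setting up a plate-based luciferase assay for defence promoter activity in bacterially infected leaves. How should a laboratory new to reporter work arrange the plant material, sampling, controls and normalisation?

I would use leaf discs from a stable promoter:firefly luciferase line, read live in a white 96-well plate, with the plant as the unit of replication. Assuming Arabidopsis and Pseudomonas syringae, this is a good starting setup:

- Grow plants for four to five weeks in short days. Use six to eight per treatment and, ideally, two independent homozygous lines.
- Infiltrate three similar leaves per plant at an OD600 of 0.002 in 10 mM MgCl2, or about 0.02 for early responses. Always inoculate at the same time of day.
- Pilot 6, 12, 24 and 48 hours, using separate plants and a mock at each time. Stop before tissue collapses, because firefly luciferase needs ATP and dying cells go dim.
- Punch one 4 mm disc per leaf, avoiding the midrib and syringe mark. Float each on 100 µl of 0.5 to 1 mM D-luciferin, leave for 30 minutes in the dark, and read for one second per well, keeping the timing constant.
- Include mock-infiltrated plants, non-transgenic discs for background and a known inducer, such as salicylic acid for PR1 or flg22 for FRK1. Spread treatments across every plate, keeping very bright samples away from dim ones.

Subtract background, average the discs from each plant, and analyse log values against the matching mock. Equal disc area is usually enough normalisation. Run a constitutive luciferase line alongside to reveal general effects of infection on light output, but check that it is stable before dividing by it. Even 35S output can fall or rise within a day of Pseudomonas infiltration, and a falling reference would inflate your apparent induction. Some labs see no change, so compare its raw signal in infected and mock leaves at each time. Repeat on three separate days, and confirm the main result once by qPCR of the native gene.

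If you have no stable line, agroinfiltrate Nicotiana benthamiana with a plasmid carrying both your reporter and a Renilla reference, challenge two days later, and assay lysates with a dual-luciferase kit. Renilla is usually 35S-driven, so check it the same way and normalise to disc area or total protein if it shifts. Agrobacterium itself affects defence, so give the mocks the same pretreatment.

For fast elicitor kinetics, rest uninfected discs overnight before treatment so that the wound response subsides.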